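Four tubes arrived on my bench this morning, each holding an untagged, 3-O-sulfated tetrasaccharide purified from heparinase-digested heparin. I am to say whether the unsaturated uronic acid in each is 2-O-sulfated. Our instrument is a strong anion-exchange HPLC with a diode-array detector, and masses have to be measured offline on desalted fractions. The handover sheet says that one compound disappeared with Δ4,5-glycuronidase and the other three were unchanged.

Above all, I need to treat a portion of each with Δ4,5 2-O-sulfatase alone. Glycuronidase often leaves this class of tetrasaccharide intact even without a 2-O-sulfate, so only the cleaved compound has any evidence behind it, favoring a free 2-OH.

I will start with 20 milliunits in 5 mM sodium phosphate, pH 7.0, for 24 hours at room temperature. Those conditions are meant for tagged digests, so I will check them with a known positive and keep untreated portions. Losing a sulfate should make a compound elute earlier. I can collect any product and confirm a 79.96 Da decrease offline. No change probably means a free hydroxyl.

My untreated runs supply the cross-check, since terminal 2-O-sulfation pulls the maximum near 232 nm down by roughly 2 nm. I need both kinds of reference under matching conditions, and any disagreement stays tentative.

Whether tagging contributes to glycuronidase resistance is unsettled, so I cannot assume my untagged samples are exempt. Nor will I demand cleavage after desulfation, since those products may also resist.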